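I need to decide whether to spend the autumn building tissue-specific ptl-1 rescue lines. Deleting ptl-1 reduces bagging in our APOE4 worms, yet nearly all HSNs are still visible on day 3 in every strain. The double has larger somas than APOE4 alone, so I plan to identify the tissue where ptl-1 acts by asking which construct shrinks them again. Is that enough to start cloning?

That assay could assign ptl-1's role in damage to the wrong tissue. The deletion makes somas look larger even without APOE4, so a construct could reverse their size without restoring toxicity.

Before cloning, establish proximal axon path as your endpoint in control, deletion-only, APOE4 and double strains. Start FUdR at mid-to-late L4 so bagging cannot remove the worst cases, and examine 80–100 worms each on day 3. Between soma and vulval muscles, both a straight ventral route and an anterior segment turning ventrally are normal. An additional 90° bend, an unusual 45° stretch or a forward hook is abnormal, even in an unbroken axon. These resemble wiring mistakes but mostly emerge in adults, which L4 and day 1 images let you verify.

Compare abnormal fractions by chi-squared test. Record beading, blebbing and loss separately under blinded labels, checking absent somas with DIC optics.

Build the lines if the fractions follow bagging in fertile siblings, with deletion-only near control. That check matters because the endpoint rests on one laboratory's population-level evidence. Then ask which construct restores both abnormal paths and bagging.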